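When you clone a randomized library of near-optimal bacterial promoters, the colonies can be a heavily biased sample of your design. In E. coli, with constitutive consensus sigma70 boxes and random 17 bp spacers driving a GFP-family reporter on a plasmid, expect most clones to carry the two-base extended −10 motif, which chance would put at that position in about one in sixteen. Bright and dim clones are both enriched, so the usual comparison between them misses the shared bias. Expect several-fold fewer colonies than with suboptimal 15 bp spacers too, although that estimate rests on little and could partly reflect assembly efficiency.

On limited evidence, the skew is absent without a promoter or with 15 bp spacers, which points to selection during cloning. Its cause is unknown. Toxic reporter RNA and interference with plasmid replication or resistance are possibilities. The motif might let clones survive by damping transcription: with consensus boxes, tandem copies give lower output than one, but damping by a single copy isn't established. So don't assume that an enriched motif strengthens the promoter.

These libraries also show a ceiling on expression. Stronger variants may have been lost, or the ceiling may be a real limit on transcription. A weaker ribosome binding site that cuts reporter output 30-fold does not bring out stronger promoters. Don't count on weak translation to protect the library, or take an unchanged ceiling as proof of a true maximum.

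Check any library that could contain very strong promoters:

1. Clone the same randomized pool with and without promoter boxes, beside a library with a suboptimal spacer, such as 15 bp.
2. Compare colony yields, with matched DNA amounts and competent cells.
3. Sequence clones from each library, and compare motif frequencies, position by position, with the controls and with chance.

The bias is known for mVenus on a p15A plasmid. Whether it extends to unrelated reporters, other copy numbers or other hosts isn't established, so check there too.

If yield and composition match the controls, heavy selection is unlikely and you can analyze the library normally. Skew without a promoter points to synthesis or cloning bias. For low yield alone, repeat the assembly. If only the near-optimal library is skewed, treat it as selected, even if its yield looks normal. Repressing transcription until measurement is an unproven first thing to try, so accept it only if yield and composition approach the controls. Otherwise, report your top value as the strongest recovered in that construct, a lower bound on the true maximum.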